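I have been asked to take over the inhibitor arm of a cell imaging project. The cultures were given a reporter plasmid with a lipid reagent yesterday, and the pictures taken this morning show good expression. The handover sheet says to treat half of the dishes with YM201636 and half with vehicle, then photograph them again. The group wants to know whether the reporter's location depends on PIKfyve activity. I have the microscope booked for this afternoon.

My first instinct is to change straight into drug medium, but that would leave yesterday's reagent behind, and YM201636 can precipitate with it. An unmoved reporter might then just mean underdosing. Seeing vacuoles would not reassure me, because low doses produce them too.

I will therefore give every dish, vehicle included, at least three gentle washes in warm complete medium before adding freshly diluted drug or vehicle. That number is a working precaution rather than a tested optimum, so I will look for crystals afterwards and repeat with more washes if I find any.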